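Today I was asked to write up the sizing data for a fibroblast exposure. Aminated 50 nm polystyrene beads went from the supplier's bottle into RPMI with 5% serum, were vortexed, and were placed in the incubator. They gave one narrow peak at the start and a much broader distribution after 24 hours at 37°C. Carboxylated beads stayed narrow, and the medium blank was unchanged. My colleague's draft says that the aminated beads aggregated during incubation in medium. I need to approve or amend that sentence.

Could the preparation have made these clusters? That is a real concern when aminated beads are sonicated in serum-containing medium. The sonication can aggregate them straight away, and the medium gets blamed unless someone measures an unsonicated aliquot.

These beads, however, were only vortexed, and they started out well dispersed. There is no sonication step to remove, and adding a sonicated comparison would tell me nothing about what these cells received. The broadening developed in the incubator, and the unchanged blank argues against the medium forming particles by itself. My colleague's reading is the right one.

I'll approve the sentence and report the starting and final distributions together, with their polydispersity indices. I won't turn scattering intensity into a fraction of beads clustered, because larger objects contribute disproportionately. I'll also state that late differences between the bead types could reflect aggregation as well as surface chemistry. For the next exposure, we can keep the same preparation, mixing the beads just before they go onto the cells.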